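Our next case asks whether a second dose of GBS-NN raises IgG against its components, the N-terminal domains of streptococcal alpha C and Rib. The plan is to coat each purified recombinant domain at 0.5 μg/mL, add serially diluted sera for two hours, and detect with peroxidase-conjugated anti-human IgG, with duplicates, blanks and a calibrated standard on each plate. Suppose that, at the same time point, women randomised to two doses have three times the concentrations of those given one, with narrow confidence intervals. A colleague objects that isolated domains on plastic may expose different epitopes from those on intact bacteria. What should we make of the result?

An indirect ELISA measures the IgG that binds whatever is on the plate. Serial dilution lets us read each serum within the working range, and the calibrated standard puts all the plates on a common scale. Adsorption to plastic can unfold some of the coated protein, hiding certain epitopes and exposing others, so our colleague is right that the antigen may differ somewhat from its form on a bacterium.

Could that create the threefold difference? Both groups received the same vaccine, were sampled at the same time and were tested against the same coatings. Any epitopes lost or exposed on the plate are lost or exposed for both, and randomisation leaves the second dose as the explanation for the extra binding. For the objection to reverse our reading, that dose would have to raise antibodies almost solely against distorted forms of the domains, which is implausible when we are boosting with the same protein. Moreover, we asked about IgG against the vaccine's components, and those are the very domains we coated. Binding to whole bacteria would be a separate question.

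We therefore conclude that the second dose raises IgG against the N-terminal domains of both alpha C and Rib. At the time point tested, concentrations are about three times those after a single dose, and the narrow confidence intervals tell us that this increase is well estimated.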